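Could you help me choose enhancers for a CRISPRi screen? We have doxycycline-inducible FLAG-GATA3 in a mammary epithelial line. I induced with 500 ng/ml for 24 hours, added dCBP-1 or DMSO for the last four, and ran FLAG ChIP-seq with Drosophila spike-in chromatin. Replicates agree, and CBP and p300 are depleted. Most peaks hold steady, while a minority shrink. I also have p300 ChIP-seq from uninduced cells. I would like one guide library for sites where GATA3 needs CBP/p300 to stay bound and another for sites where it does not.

Before ordering guides, find out whether the two arms contained the same amount of GATA3. Even a few hours of CBP/p300 degradation can raise expression of a doxycycline-driven transgene. Below saturation, ChIP signal is roughly abundance multiplied by binding per molecule, so 1.5 times the protein would conceal a one-third loss of binding. Dependent enhancers would then land in your independent library. Your spike-in corrects for sample handling and leaves this error intact, and every replicate would share it.

The evidence for such a rise comes from one cell line, and the masking is inferred, so start by checking your own cells.

1. Repeat your exact schedule and measure nuclear FLAG-GATA3 in both arms by quantitative immunoblot. If the levels match, keep your data and go to step 4.
2. If they differ, hold the DMSO arm at 500 ng/ml and run a doxycycline series in the degrader arm. Choose the dose that gives the same nuclear protein level, ideally near physiological expression. This step matters most. Dividing your existing signal by the blot ratio is no substitute, because binding can be saturable or cooperative.
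3. Redo the ChIP at those doses, confirming equal GATA3 and loss of CBP/p300 in the same batch.
4. Use your uninduced p300 map to compare signal at p300-rich and p300-poor sites separately. Avoid relying on peak counts, since a displaced factor can scatter across more sites.
5. Corroborate the pattern with a catalytic inhibitor such as A-485, checking abundance again.

Then build the libraries from the matched data. Sites that reproducibly lose signal go in the dependent set. Sites that retain it go in the other, where CBP/p300 is largely dispensable for maintaining occupancy over four hours.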